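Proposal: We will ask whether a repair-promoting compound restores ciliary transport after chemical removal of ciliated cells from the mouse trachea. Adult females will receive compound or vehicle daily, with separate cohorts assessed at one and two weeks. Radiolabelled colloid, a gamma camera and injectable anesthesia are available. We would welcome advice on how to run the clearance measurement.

Review: Your endpoint records that a job was done, but not what did it. When one mechanism fails and another takes over, the output gets credited to the broken one. Bacteria engineered to insert phosphoserine into a protein can give excellent yields by inserting ordinary amino acids instead, so yield overstates success.

Your substitute mechanism is exhalation, which pushes mucus mouthward even under anesthesia. Breathing mice can clear at half the normal rate without ciliated cells, and at about 80% with immotile cilia. You could therefore declare recovery before any cilium works.

Since airflow adds little once cilia function, it cannot be subtracted as a fixed background. Euthanize each mouse by ketamine/xylazine overdose, confirm death, and immediately deposit about 150 nL of tracer near the bifurcation. Image for 15 minutes with the body horizontal at 37°C, and compare initial slopes. Laboratories differ on this effect, so first verify that uninjured mice keep most of their live clearance after death, while freshly stripped mice clear almost nothing.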